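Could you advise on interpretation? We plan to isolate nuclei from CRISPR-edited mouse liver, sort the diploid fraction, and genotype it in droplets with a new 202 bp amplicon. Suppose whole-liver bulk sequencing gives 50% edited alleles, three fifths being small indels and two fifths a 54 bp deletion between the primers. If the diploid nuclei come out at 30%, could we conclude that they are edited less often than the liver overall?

Your comparison treats the alleles counted after amplification as a fair sample of those that went in. When one sequence is consistently recovered less well, it reads low and the others gain its share. Gene copy-number tests suffer from this when a variant beneath a primer silences one copy's signal, giving a reproducible count that is one short.

Your primer sites are intact, but the deletion leaves just 148 bp of product. If that allele goes undetected, the diploid nuclei will look less edited whether they are or not, and you would credit a technical loss to biology.

Droplet assays can substantially under-report deletions longer than about 40 bp in short amplicons, probably through poor recovery of the shortened products. This rests on little evidence, and I can only suspect it in liver nuclei. Still, until you validate the amplicon, plan on seeing the small indels alone: 0.50 × 0.60 = 30%. Your supposed result could therefore arise with no biological difference.

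Split the sorted diploid nuclei between bulk and droplet sequencing, and compare rates and deletion lengths. If both give about 30% with matching profiles, your interpretation is supported. If bulk stays near 50% and the droplets lack mainly the 54 bp deletion, treat the gap as probable assay bias.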